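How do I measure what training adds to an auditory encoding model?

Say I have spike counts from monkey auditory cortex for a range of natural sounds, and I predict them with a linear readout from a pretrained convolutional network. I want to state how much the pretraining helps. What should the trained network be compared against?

Best answer: Use the same architecture with its default initialization, loading no trained weights, biases or normalization statistics. Keep the fixed preprocessing and readout procedure identical, average over several seeds, and subtract that score from the trained one.

Merely shuffling the learned weights gives a weaker control and an inflated benefit, especially with monkey vocalizations. That is known for a ResNet50 using cochleagrams to predict squirrel monkey multi-unit activity, while its generality remains open. Publish the gain over default initialization, and show a linear model of a strong spectrogram next to it.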